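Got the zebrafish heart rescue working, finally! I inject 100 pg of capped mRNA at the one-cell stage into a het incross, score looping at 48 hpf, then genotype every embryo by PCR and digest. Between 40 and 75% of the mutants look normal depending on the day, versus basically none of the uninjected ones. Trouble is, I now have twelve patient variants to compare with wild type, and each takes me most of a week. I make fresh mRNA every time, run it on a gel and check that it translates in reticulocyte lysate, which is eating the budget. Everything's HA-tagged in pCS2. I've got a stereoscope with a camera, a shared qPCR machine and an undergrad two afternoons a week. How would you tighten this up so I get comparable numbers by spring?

I'd make the mRNA in one batch and compare every variant with wild type injected into the same clutch. Your 40 to 75% swing probably reflects clutch, injection volume and small numbers of mutants, which fresh RNA won't fix.

Transcribe all thirteen constructs with the same kit, quantify them, run one gel and freeze single-use aliquots at -80°C, with extra wild type. Drop the reticulocyte lysate. An HA western on about ten dechorionated, deyolked embryos at 6 to 8 hpf checks expression where it matters, and helps distinguish unstable variants from inactive ones.

First titrate wild type at 25, 50 and 100 pg and take the lowest dose giving near-maximal rescue, since excess can hide partial loss of function. Calibrate each needle to 1 nl in oil. Then run three variants, wild type and uninjected siblings per session, in random order. Eighty embryos per group gives about twenty mutants, and three sessions per variant makes twelve sessions, or six weeks at two a week. That will separate dead from working alleles, but intermediate ones will need extra repeats and a second dose.

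Genotyping becomes the bottleneck, so move to HotSHOT lysis in 96-well plates and high-resolution melting on the qPCR machine, validated against your digest. Use KASP if the machine lacks high-resolution melting or the homozygotes are hard to separate. Record a short ventral video of each embryo at 48 hpf, named by well, and score only the mutants, blind, against fixed looping criteria. Lysates keep frozen, so your undergrad can run plates and code videos on their own afternoons.

Report rescue relative to same-day wild type with confidence intervals, and analyse the counts by logistic regression with clutch as a blocking factor. Decide now to repeat any session where wild type rescues below, say, 40%. If you can, add a known benign variant and a null to anchor the scale, and rotate two or three sets of het pairs so that eggs never hold you up.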